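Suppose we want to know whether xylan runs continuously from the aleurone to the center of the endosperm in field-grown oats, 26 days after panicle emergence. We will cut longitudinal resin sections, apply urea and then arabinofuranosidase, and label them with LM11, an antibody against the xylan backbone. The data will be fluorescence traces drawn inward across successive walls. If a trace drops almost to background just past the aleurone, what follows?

Roughly, signal above background is proportional to xylan present × fraction accessible. A trough therefore means that either factor is small. In such oat sections, three to four subaleurone layers are nearly blank after the enzyme but bright after NaOH. Alkali adds no xylan, so access must have increased, probably through acetyl removal.

Hence, expose an adjacent section to 0.05 M NaOH for 90 minutes at room temperature, wash to neutral, block and label. On a duplicate, insert xylanase (1 mg/mL, one hour) before blocking. If the trough fills and xylanase removes the signal, conclude that it held masked xylan.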